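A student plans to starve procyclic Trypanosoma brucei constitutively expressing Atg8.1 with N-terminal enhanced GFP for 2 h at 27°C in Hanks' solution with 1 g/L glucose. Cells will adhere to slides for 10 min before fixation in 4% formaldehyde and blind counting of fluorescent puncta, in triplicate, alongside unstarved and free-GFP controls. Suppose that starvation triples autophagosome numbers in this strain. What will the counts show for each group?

Starved GFP-Atg8.1 cells will show roughly three times as many puncta per cell as unstarved cells, which will have mostly diffuse fluorescence and a few basal puncta. Free GFP will stay diffuse, with almost no puncta in either condition.

Atg8.1 marks autophagosomes because its C-terminal glycine is joined to a membrane lipid. GFP is about twice its size, which might seem enough to interfere, but an N-terminal tag leaves that glycine available. Any tag-driven clumping would also appear in unstarved cells carrying the same fusion, and the free-GFP control would reveal clustering of GFP itself during starvation. The increase in counts will therefore reflect the increase in autophagosomes.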